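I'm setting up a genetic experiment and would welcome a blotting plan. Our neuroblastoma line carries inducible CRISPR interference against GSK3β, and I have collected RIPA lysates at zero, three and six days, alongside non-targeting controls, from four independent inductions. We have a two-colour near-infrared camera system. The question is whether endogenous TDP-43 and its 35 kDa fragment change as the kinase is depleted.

Build the blot around mouse Abcam ab57105, with a rabbit loading control in the other channel, well away from 35–43 kDa. Rabbit Proteintech 10782-2-AP is tempting given its immunogen's overlap with the fragment, yet it may track only full-length protein at native abundance. Chemical GSK3 inhibition can more than halve the fragment. If depletion does likewise, that antibody could leave the whole decline invisible.

Because findings differ among labs and your imager has its own detection limit, test both antibodies on a dilution series of control lysate. Look for a fragment that stays measurable below half the normal load.

For the time course, keep each induction on one 4–12% gel, wet-transfer to PVDF and incubate overnight at 4°C in ab57105 at 1:1,000. Collect short exposures for full-length protein and longer ones for the fragment. Reject measurements affected by saturation or glow from the upper band.

After local background subtraction, plot fragment/loading control, fragment/full-length and full-length/loading control relative to each day's non-targeting sample. Matching declines in the fragment ratios support a loss of soluble fragment, although they cannot establish reduced cleavage.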